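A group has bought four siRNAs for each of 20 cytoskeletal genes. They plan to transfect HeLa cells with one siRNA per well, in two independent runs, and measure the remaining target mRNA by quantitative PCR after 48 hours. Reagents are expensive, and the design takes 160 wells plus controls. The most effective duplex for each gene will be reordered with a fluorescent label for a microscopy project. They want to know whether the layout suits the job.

Start with what a well measures. For sequence i in run r, write the log of remaining mRNA, relative to controls, as y(i,r) = k(i) + e(i,r), where k reflects that duplex's silencing and e is noise.

Separate wells can be wasteful when a screen collapses four sequences into one phenotype score per gene. The sequence identities are then discarded, and a mixture in one well may rank genes equally reproducibly. Reports on that shortcut conflict, so it deserves a trial of both formats against independent siRNAs.

Here, however, one duplex per gene will be reordered. The quantities wanted are the four values of k themselves. A mixture gives one measurement for four unknowns, and no amount of repetition separates them. Each individual well supplies information the group will use, so the planned layout is right.

Transfect all four separately at equal concentration. Calculate ΔΔCt against a stable reference gene and a nontargeting control, and average the two runs for each sequence. With amplification efficiencies near 100%, the remaining fraction is 2^(−ΔΔCt). Reorder the duplex that consistently leaves the least.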